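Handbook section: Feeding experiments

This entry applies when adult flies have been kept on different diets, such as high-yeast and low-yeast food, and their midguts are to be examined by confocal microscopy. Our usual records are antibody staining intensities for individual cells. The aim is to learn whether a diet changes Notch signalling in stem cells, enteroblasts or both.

1. Use flies carrying E(spl)mβ-lacZ. It generally reveals faint stem cell activity alongside bright enteroblasts. The familiar Su(H)GBE-lacZ already reads as background in stem cells, so it would hide any dietary decrease there.
2. Verify that Notch RNAi erases the faint signal, because staining alone cannot establish Notch dependence. Use esg-Gal4 with temperature-sensitive Gal80, moving adults from 18°C to 29°C for up to a week. Match temperature and reporter dosage in controls.
3. Include reporter-free flies on each diet to measure background.
4. Stain for Delta, DNA and β-galactosidase. Separate Delta-positive stem cells from Delta-negative progenitors by that marker, since both express lacZ.
5. Set exposure for stem cells, adding a lower, cross-calibrated one if enteroblasts saturate.
6. Average within eroded three-dimensional masks and subtract the matching reporter-free median. Check stem cells lacking bright neighbours to exclude spillover.
7. Compare continuous distributions, because enteroblast thresholds discard dim cells. Report the direction of change, as linearity is unestablished and persistent β-galactosidase can lag behind a diet switch.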